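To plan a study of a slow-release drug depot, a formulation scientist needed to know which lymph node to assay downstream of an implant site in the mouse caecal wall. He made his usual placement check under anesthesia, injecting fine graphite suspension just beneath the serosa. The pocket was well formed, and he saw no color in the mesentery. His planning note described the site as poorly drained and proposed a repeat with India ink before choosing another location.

The telling detail is that both of his markers are ones that stay in the mouse intestinal subserosa without visibly draining. A second blank with India ink would seem to confirm the first while saying nothing reliable about the site.

He should repeat the check with black Chinese calligraphy ink. It also contains carbon and forms a local deposit, but it gets to the node within seconds. Why the materials differ has not been tested. Evans or Chicago blue at 2% would demonstrate flow, but would disperse too widely to tell him which node to assay.

First he should validate a bottle, preferably AMI, in the ileum. No ideal dilution is known, so he should begin straight from the bottle and look for a contained deposit, a black lymphatic and a darkening node by one minute.

At the caecum, he should uncover the nodes and have the camera going beforehand. With a 29G needle lying horizontal and its bevel facing up, he should inject 10 µl, checking for the small pocket that rules out luminal delivery. He should then trace the vessel and photograph its destination at the one-minute mark. Good pockets without drainage call for a different ink before a different implant site.

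The expected destination is the separate large node closest to the caecum, which also serves the ascending colon. It should not be confused with the last of the four small-intestinal nodes, which serves the ileum.

For a second line of evidence, additional mice should receive fluorescent antigen at the caecal site, followed by node-by-node flow cytometry at 24 hours. Labeled dendritic cells should be restricted to the mapped node. Combining nodes risks about a fourfold dilution.

The initial validation matters because the ink preference is based on appearance and single brands. Other India ink formulations, longer observation or smaller blue dye doses have not been ruled out.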